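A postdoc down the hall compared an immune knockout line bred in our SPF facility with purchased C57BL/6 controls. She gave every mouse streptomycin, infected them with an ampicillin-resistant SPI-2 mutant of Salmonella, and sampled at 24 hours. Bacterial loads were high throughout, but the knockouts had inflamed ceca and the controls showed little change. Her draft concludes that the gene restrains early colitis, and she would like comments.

The quiet controls need explaining first. Wild-type mice given streptomycin can be heavily colonized by a SPI-2 mutant and still have almost no colitis after one day. Functional SPI-1 is no guarantee, because the outcome depends on which resident bacteria survive the drug. Her two groups come from different colonies, so their microbiota alone could account for the contrast.

I would repeat the experiment in littermates, using ampicillin for all of them because it brings on early inflammation more consistently. She should recheck the strain's resistance, deliver one oral gavage of 20 mg ampicillin sodium salt in 50 µL sterile water, wait 24 hours, and infect orally with 5 × 10^7 CFU.

Experience with this regimen is limited, so a local pilot comes first. Fecal lipocalin-2 should start low and climb well past 200 ng/g by day one, alongside roughly 10^9 CFU/g feces and histological colitis. She should analyze the new cohort separately from the streptomycin one. If knockout littermates still show more inflammation, her conclusion will have real support.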